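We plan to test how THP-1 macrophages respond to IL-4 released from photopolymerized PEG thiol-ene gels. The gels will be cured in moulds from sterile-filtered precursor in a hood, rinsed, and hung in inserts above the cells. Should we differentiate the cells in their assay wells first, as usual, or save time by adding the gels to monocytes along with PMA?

Best answer: Contamination is the common worry, but filtration and aseptic casting cover it.

Pairing already differentiated cells with a light-cured material can be risky, since maturation may change what cells endure. THP-1 macrophages sometimes survive encapsulation worse than monocytes do, probably because of radicals. Results are mixed, so people embedding them should check both orders.

That risk requires cells to be lifted and cast into the gel. Yours remain attached to their wells, and the short-lived radicals are gone before the inserts arrive.

Differentiate first, which also keeps IL-4 from influencing differentiation itself. Give your normal PMA treatment on plastic, wash at least twice, and add the inserts in PMA-free medium.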